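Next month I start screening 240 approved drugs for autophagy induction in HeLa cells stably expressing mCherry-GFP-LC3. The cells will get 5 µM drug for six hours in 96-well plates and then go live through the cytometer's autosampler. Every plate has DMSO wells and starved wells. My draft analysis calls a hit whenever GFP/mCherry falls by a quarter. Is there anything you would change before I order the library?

I would change the hit rule, which could discard your best inducers. A drug driving complete flux causes both GFP quenching and mCherry digestion. By six hours those losses can be similar enough that the quotient barely moves.

Pilot this with a starvation time course, viewing each channel alone, since not all labs find the same behaviour. Per-cell ratios remain an option if mCherry proves stable under your treatments.

For the screen, duplicate every treatment in HeLa cells expressing mCherry-GFP without LC3. Nonspecific shifts of several percent can distort real effects of only about a fifth. Use well medians to calculate the following for each channel:

F = drug / same-plate DMSO

R = F(LC3 cells) / F(control cells)

Plot formation, 1 − R(GFP), against degradation, 1 − R(mCherry), with cutoffs drawn from DMSO scatter in three or more independent experiments. Choose candidates by formation. A positive degradation score supports complete flux, while its absence suggests that digestion is lagging.

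Finally, retest candidates across doses and confirm them by LC3 immunoblotting with and without bafilomycin A1.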